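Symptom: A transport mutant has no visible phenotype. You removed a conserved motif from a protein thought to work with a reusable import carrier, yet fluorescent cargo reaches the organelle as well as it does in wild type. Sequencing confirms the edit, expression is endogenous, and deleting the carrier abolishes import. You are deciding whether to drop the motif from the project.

Possible cause: The cell may have enough unused or newly synthesized carrier to compensate for copies that never return. Removing all carrier does not test this.

Remedy: Turn carrier expression down in both wild type and mutant. Begin near one tenth of normal, verify equal amounts on a blot, and relax the repression if wild type stops importing properly. Experience beyond one yeast motif is lacking, so find the level empirically. At both carrier levels, measure organelle-to-cytosol ratios for your cargo and for one that uses another pathway. Look for a mutant deficit that appears only with scarce carrier and spares the second cargo.

Further check: At native expression, clear lysate at 2,000g and collect organelles at 20,000g. A larger pelleted fraction of carrier in the mutant suggests trapping, particularly if it depends on the carrier's own entry receptors. Pelleting alone does not place it inside.

Interpretation: A newly visible deficit means the motif is needed when carrier is limiting, whether for entry or return. Keep the motif under consideration until you have checked.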